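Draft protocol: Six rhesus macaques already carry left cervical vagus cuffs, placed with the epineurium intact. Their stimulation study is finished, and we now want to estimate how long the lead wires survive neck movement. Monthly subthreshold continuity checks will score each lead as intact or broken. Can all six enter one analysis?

Comments: These cuffs surround tissue whose contents were never established, which matters whenever a response is attributed to one nerve. In rhesus, the sympathetic trunk can adjoin or merge with the vagus, so an undissected cuff may excite both and even speed the heart. Studies of vagal function need the trunk separated and the response tested with 30-second trains.

Some of your cuffs may well hold both nerves. However, you evoke no response, and a broken wire reads as an open circuit whichever nerve lies at its end. Proceed as drafted.

1. Include all six animals.
2. Record each break as occurring between the last intact check and the first failed one.
3. Censor surviving leads at their final check.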